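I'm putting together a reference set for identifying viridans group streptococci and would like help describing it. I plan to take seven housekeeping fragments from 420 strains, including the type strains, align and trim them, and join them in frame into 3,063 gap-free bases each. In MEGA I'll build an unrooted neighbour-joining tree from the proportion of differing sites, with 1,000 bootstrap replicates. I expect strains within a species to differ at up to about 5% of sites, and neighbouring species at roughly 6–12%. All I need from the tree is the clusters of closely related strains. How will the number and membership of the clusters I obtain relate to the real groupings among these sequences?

Your alignment gives up to about 150 differences within a species and roughly 180–370 between neighbours. Sampling error on a distance near 5–6% is roughly 0.4 percentage points, or 13 sites. A single pair at 5% versus 6% is therefore only modestly separated, but most comparisons have much more room, and neighbour joining uses the whole distance matrix without imposing a cutoff.

Uncorrected distances do miss repeated substitutions. A simple correction takes 5% to about 5.2% and 12% to about 13%. Even if most changes fall at third codon positions, those would differ by roughly 30% at the upper end, well short of saturation. The compression would need to reorder close relatives to alter your clusters, whereas here it mainly shortens deep branches, which you do not need.

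Recombination is the more relevant complication. Replacing one fragment of roughly 440 bases with a version 10% different changes about 44 sites, or 1.4% of the total. That can move a strain to the edge of its cluster or blur the narrowest boundary, but crossing a typical gap would take several imports. Single-gene trees will help identify such strains.

You should therefore obtain clusters whose number and membership closely match the real groupings among these sequences, with no systematic merging or splitting caused by the method. Expect good bootstrap support for well-separated groups, weaker support within them, and a few ambiguous strains, especially around S. mitis, S. pseudopneumoniae and S. pneumoniae. Because the tree does not itself count clusters, state how you delimit them, and note that a diverse named species may contain several real subclusters. You can describe the set as sequence clusters from an unrooted neighbour-joining tree of p-distances over 3,063 concatenated bases, assessed with 1,000 bootstraps and named by the type strains they contain.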